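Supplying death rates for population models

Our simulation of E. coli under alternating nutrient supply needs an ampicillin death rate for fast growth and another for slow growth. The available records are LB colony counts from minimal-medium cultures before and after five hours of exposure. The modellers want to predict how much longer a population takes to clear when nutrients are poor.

Each recorded colony comes from a cell that withstood both the drug and the transfer to rich agar. Fast-grown survivors with weakened walls can fail that transfer while slow-grown ones pass. A fiftyfold undercount would add ln(50)/5, about 0.8 per hour, to the fast death rate alone, overstating the difference in clearance times.

1. Repeat the exposure, washing initial and final samples into their own medium without drug, where fragile cells can recover.
2. Set up at least three tenfold series, passing 50 µL into 450 µL, until the last wells receive no cells. Triplicates leave about fivefold uncertainty either way, so add wells and independent cultures for tighter rates.
3. Limit evaporation and allow for lag plus about 28 doublings, since early scoring misses slow wells.
4. Look up the most probable number, N, and calculate the average death rate as k = ln(N_before/N_after)/t. Extrapolate only if killing stays exponential.
5. Plate the same samples, and reuse old records only for conditions where the methods agree. Do not apply a fixed correction, because the size of the loss is poorly established across strains.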